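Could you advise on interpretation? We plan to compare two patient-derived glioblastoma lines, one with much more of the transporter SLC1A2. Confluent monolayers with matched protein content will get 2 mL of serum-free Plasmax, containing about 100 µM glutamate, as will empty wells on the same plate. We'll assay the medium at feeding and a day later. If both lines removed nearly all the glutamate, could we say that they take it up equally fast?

Most people would first ask whether glutamate simply disappears in the incubator, but your cell-free wells will account for that. My concern is the long wait between giving a single dose and looking for what's left. Once clearance is complete, quick and slow removal leave identical results. People tracking tiny clots in rat brains face this too: the clots lodge in vessels, yet can be gone by the next day, by a route still unknown, leaving nothing to count.

Your day-old medium may be as uninformative as those brains. One line could finish in two hours and the other in ten, and you would call them equal while underestimating both.

So no, you couldn't. Cultures like yours can use up their glutamate in roughly three hours, then sit near zero for the other 21, making daily consumption a measure of what you provided. Experience varies between labs, so find out whether yours do. Collect medium at 0, 0.5, 1, 2, 3, 6 and 24 hours. Take the early linear fall in µM per hour, correct it for the empty wells, multiply by millilitres and divide by milligrams of protein. If dropping the last fitted point changes the slope much, sample sooner or use more medium.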